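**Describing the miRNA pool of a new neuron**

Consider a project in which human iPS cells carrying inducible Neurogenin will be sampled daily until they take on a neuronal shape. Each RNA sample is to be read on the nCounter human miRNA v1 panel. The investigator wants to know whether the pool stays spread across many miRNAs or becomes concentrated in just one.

Pair the panel with qPCR for the miRNAs that neurons should express. For unknown reasons, this panel can overlook miR-124 even where qPCR indicates that it dominates, making minor species look major.

Measure at least two anchors, miRNAs clearly detected by both techniques. Each gives an estimate of the missing counts: anchor counts × 2^(anchor Cq − target Cq), assuming near-doubling and equivalent responses. Add their mean to the table, flagged as qPCR-derived, and recalculate every share. Because the question concerns dominance, calibrate the ratios with synthetic RNA standards before answering it.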